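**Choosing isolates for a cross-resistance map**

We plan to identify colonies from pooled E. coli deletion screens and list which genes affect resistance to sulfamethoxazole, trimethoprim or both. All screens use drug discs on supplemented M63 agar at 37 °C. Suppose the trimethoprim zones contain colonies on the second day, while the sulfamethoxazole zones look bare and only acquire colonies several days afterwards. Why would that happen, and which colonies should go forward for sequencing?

Sulfonamide-resistant mutants, including deletions, appear slowly inside the zone under these conditions. Trimethoprim-resistant colonies are ready by 48 hours, even though both drugs inhibit folate synthesis. The reason for the lag is unsettled. The mutants might remain partly inhibited and grow slowly all along, or they might pause until the drug spreads or the lawn releases protective metabolites. A map built from day-two picks could wrongly label shared genes as specific to trimethoprim.

1. **Plate the parent alone alongside the library for each drug.** These plates reveal background growth that could be mistaken for library hits.

2. **Keep lawn density and disc layout constant.** Either could affect when colonies appear.

3. **Score and pick from trimethoprim plates at 48 hours.** That endpoint is sufficient for this drug.

4. **Hold sulfamethoxazole plates and their controls at 37 °C for seven days, protected from drying.** This step matters most, because a mutant that is never picked cannot reach the gene list. The week is a working practice that recovers mutants. Without a direct comparison against earlier readings, we cannot say how many it adds or whether fewer days would do.

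5. **Compare library and parent zones on day seven, then pick candidates.** Only at this point may an empty sulfamethoxazole zone be entered as "no resistance detected."

6. **Purify candidates on drug-free agar for the normal time.** They grow at the usual rate there, so prompt growth is no reason to shorten their next drug test.

7. **Retest each isolate against both drugs beside the parent.** Allow two days for trimethoprim and seven for sulfamethoxazole, since an early retest could reject a real hit.

8. **Sequence the confirmed isolates, including the late arrivals.** Build the map from those results, and assign a gene to one drug only after both retests have run their full time.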